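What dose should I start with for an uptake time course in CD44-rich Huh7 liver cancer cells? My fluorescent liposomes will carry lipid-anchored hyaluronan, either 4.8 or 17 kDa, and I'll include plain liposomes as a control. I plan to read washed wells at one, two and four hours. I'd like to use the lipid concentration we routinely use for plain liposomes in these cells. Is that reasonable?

Yes, use your routine concentration. Extra lipid becomes a consideration when a coating suppresses cell association. Densely end-grafted poly(L-glutamate) does that to anionic liposomes, by about a factor of ten in at least one ovarian cancer line, even though it boosts association when layered over poly(L-arginine).

You have hyaluronan and CD44-rich liver cancer cells. In that pairing, the lipid-anchored polymer raises uptake, so a dose that works for plain liposomes needs no increase. The benefit is absent in CD44-poor liver cancer cells, but those aren't what you are plating.

Run it as a normal time course:

1. Seed equal numbers of cells, with separate replicate wells for each formulation and time point. Washing ends the exposure, so each well supplies only one time.
2. Dilute all three preparations to your routine lipid concentration in the same medium. Match them by lipid, because total mass would include the hyaluronan.
3. Set aside untreated cells to measure autofluorescence. Also add each preparation to wells without cells, to measure what clings to the plate.
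4. Read an equal amount of each preparation separately to obtain its fluorescence per microgram of lipid. Batches can differ in brightness.
5. At one, two and four hours, wash the relevant wells identically and read them with fixed instrument settings.
6. Remove the plate blank from every reading. Then subtract the untreated-cell and cell-free values from each sample, and divide by that preparation's fluorescence per microgram.
7. Plot the results against time, with the plain liposomes beside both hyaluronan sizes. Call the quantity cell-associated lipid, since it includes particles on the surface as well as inside.

For each formulation, the lipid required is your concentration multiplied by the well volume and the number of wells. Prepare that much with your customary overage, and dose all three alike.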